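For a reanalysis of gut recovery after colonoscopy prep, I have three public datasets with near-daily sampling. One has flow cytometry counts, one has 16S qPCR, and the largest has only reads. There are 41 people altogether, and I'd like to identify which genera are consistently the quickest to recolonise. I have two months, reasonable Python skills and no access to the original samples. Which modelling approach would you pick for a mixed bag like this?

I'd estimate a simple recovery measure for each genus in each person, then combine results across studies. Lotka-Volterra models need far more parameters than these data can support, and your question doesn't require interactions.

1. Spend the first two weeks processing each dataset separately with DADA2 in QIIME 2, using one taxonomy database and merging at genus level. Keep genera present at baseline in at least half the participants of each study.

2. Build a measure all three datasets share. Express each genus as a log-ratio to the geometric mean of a fixed set of prevalent genera, then subtract that person's pre-prep value. This measures recovery relative to the community.

3. Summarise each trajectory by its initial drop and its average deficit over a common window, such as the first seven days. Add the early rebound slope where sampling allows. Keeping the drop separate stops a barely disturbed genus from looking like a fast recoloniser.

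4. Repeat with absolute abundances in the two quantified datasets, multiplying proportions by total load. Using change from baseline largely removes the difference between cells and gene copies. Here you can also estimate time to regain half of baseline, treating people who never do as censored.

5. Fit a mixed model per study in statsmodels, with genus as a fixed effect and person as a random effect. Bootstrap whole people about 1,000 times for rank intervals, and call a genus consistently quick if it ranks, say, in the top quarter in all three studies and holds up in absolute terms.

If relative and absolute rankings disagree, base your conclusions on the quantified studies and use the largest as supporting evidence. I wouldn't impute its loads. A hierarchical recovery curve in PyMC is the better choice if sampling proves very uneven.

Before modelling, align everyone to hours since prep and check when the first stool was collected, because a late first sample can miss the fastest rebounds entirely.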